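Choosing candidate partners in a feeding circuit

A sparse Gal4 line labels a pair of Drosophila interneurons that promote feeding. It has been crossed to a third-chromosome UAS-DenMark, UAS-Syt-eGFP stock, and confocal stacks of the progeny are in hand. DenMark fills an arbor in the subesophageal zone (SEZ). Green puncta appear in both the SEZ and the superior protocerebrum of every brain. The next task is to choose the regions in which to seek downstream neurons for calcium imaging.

Begin the search in the protocerebrum, and hold the SEZ candidates until you have tested the reporter alone. This stock can give aberrant green staining in the SEZ, apparently independent of Gal4. Accepting it as output could send you after partners of synapses that do not exist. Sparseness and reproducibility are no safeguard, since every brain contains the same reporter.

Cross the stock to flies lacking Gal4, then stain and image the progeny beside experimental brains at identical settings. Map the interneurons separately with a membrane marker. In single optical sections, accept only puncta that follow their branches and are absent from, or clearly exceed, the same location in controls. Let variation among control brains set the threshold, and test the protocerebrum likewise. Resolve doubtful signal with tagged Bruchpilot-short and its own driverless control.

Add SEZ candidates if puncta there pass. If the controls reproduce the pattern, local output remains unproven, though still possible. The artifact is known only from limited qualitative observation, so blank controls remove the concern for your stock.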